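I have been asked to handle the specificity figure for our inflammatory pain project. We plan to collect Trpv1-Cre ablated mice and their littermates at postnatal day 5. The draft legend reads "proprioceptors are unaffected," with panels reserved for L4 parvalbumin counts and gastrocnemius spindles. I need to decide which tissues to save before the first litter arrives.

That legend covers every proprioceptor, while the panels mostly cover the leg. Trpv1-Cre also catches some back muscle proprioceptors, because they express the gene as embryos. They contact median column motor neurons and won't show up in gastrocnemius. Their whole subtype is only about a tenth of the L3-L4 pool, so a flat L4 count would tell me little.

I need an Ai14 cross at day 5. I'll look for tdTomato in thoracic and lumbar parvalbumin neurons, then in VGLUT1 boutons on ChAT cells in the median and lateral columns. If I see proprioceptor labeling, my first move is to compare ablated pups and littermates for erector spinae endings, median column boutons and T6-T9 counts. I can't infer how many cells die from the label, and thoracic totals might stay flat despite a loss, so I want the endings and boutons too.

That means I mustn't discard the trunk. I'll save back muscle, spinal cord and thoracic ganglia with the leg tissue, and write the legend after scoring them.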